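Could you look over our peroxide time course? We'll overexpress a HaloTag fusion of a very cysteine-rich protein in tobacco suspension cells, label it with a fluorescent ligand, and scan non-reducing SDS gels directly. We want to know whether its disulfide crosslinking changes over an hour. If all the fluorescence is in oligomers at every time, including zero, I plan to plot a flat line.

That line would start at its maximum, where changes in a cysteine-rich protein can go unseen. Try reducing the samples partway before calling it flat. Make lysates without reductant, match fusion levels and total protein, and give every time point 4% final β-mercaptoethanol for the same duration at the same temperature. You want monomer and oligomer together, so use less if the oligomers vanish and more if no monomer emerges. Apply that single dose to the whole series, load evenly, and plot the surviving fraction, oligomer/(monomer + dimer + oligomer), against time.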